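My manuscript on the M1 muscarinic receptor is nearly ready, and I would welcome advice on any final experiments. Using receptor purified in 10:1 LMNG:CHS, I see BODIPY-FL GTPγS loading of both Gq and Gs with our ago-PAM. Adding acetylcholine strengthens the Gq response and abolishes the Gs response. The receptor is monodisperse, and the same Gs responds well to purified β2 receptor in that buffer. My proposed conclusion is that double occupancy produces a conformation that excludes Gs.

That conclusion needs a lipid comparison before submission. LMNG/CHS itself can cost a receptor one coupling in one liganded state. Your β2 control proves that Gs works, but says nothing about doubly occupied M1 in a bilayer.

1. Determine where a 30-minute incubation leaves half the radioligand binding, and assay considerably colder.

2. Most importantly, reconstitute some of the same M1 into 12% bicelles (DMPC:CHAPSO, 2.8:1).

3. Measure Gq and Gs in detergent and bicelles with neither ligand, either one, and both at saturation. Try 20 nM receptor with 100 nM each of heterotrimer and fluorescent nucleotide, for 10 minutes at 15 °C. Run Dunnett's test against unliganded receptor within each environment.

4. Read IP1 and cAMP from cells expressing full-length M1, making sure to include double treatment.

Keep your selectivity claim if Gs remains silent in bicelles and cells. If bicelles restore it, rewrite the finding as environment-dependent, although distinct active conformations would remain possible. This precaution rests on limited evidence from another receptor, so M1 could go either way.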